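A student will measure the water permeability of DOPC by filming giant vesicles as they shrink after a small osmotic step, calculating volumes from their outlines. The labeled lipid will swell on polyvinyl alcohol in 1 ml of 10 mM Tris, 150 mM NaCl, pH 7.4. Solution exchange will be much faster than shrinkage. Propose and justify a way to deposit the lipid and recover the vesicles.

Slow mixing commonly limits such measurements, but the rapid exchange rules it out. More important is that the analysis needs freestanding bodies, made here on a common support. How such bodies come off depends on how the medium lets them grow, and crowded ones are liable to stay together.

At 150 mM NaCl, DOPC grows as tightly spaced hemispheres attached to the film. Tapping, although effective in Tris alone, therefore releases clusters. Their members have distorted outlines and less surface facing the bath, so treating them as free spheres would probably understate permeability. Sonication substitutes other faults, namely smaller vesicles, tubules and debris.

The student should deposit little lipid and recover it by mild flow. About 1.3 µg/cm², evenly spread, is a starting value. After at least two hours under vacuum and an hour of swelling, 200 µl is pipetted gently up and down just above the surface, without tapping. A cut tip then carries the vesicles to a beta-casein-treated chamber, where they should be confirmed as single before filming.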